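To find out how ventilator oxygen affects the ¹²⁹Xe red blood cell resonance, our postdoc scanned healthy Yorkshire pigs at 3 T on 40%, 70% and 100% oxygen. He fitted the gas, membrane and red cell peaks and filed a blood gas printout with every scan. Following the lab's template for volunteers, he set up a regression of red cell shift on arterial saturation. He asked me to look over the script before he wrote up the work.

Replace saturation in the regression with the arterial oxygen pressure (PaO₂) on those printouts. All three settings leave healthy pigs almost fully saturated, so the present predictor barely varies and could make a real response look like scatter. The template also assumes human behavior, with the shift rising on oxygenation. In pigs it declines, and the decline seems to persist beyond saturation.

As a rough guide, shift in ppm ≈ 208.8 − 0.01 × (PaO₂ − 180) between 180 and 390 mmHg, or about 2 ppm across his settings. That guide is provisional, so he should estimate his own slope, allowing for repeated scans within animals, and use the 70% scans to examine curvature.

Next, he should tabulate the distance between the red cell and membrane peaks. A true response closes that gap while the membrane stays near 197 ppm, whereas a wandering gas reference moves both alike. He should also confirm that the template's fitting bounds admit peaks well below 207 ppm, refitting from his averaged spectrum if necessary. The resulting calibration will apply to healthy pigs only.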